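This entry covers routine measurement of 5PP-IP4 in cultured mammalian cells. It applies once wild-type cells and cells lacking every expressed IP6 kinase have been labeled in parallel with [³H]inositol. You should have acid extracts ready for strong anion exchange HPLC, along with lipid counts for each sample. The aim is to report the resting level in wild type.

1. Verify that the knockout lacks IP7 and IP8, because residual kinase activity would spoil the comparison.
2. Using standards and narrow fractions, integrate 5PP-IP4 separately from the preceding I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak. IP6K loss can move them in opposite directions.
3. Normalize to lipids and subtract knockout from wild type across at least three experiments. The peak can be mostly IP6K-dependent, but its full area includes an apparent co-eluting species.
4. Record the remnant as unidentified, and state that subtraction assumes it is constant. Remeasure it for each line and gradient, since the pattern may differ.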